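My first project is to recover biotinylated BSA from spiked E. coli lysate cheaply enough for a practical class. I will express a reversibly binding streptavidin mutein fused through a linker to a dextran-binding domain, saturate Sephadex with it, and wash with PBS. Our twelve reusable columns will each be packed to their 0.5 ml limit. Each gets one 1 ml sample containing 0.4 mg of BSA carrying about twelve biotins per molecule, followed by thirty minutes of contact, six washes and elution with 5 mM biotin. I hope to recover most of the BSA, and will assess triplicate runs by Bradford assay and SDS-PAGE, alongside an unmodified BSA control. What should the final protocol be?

My load is about 6 nmol of BSA per column. At roughly one BSA per tetramer, I need 6 nmol of accessible fusion in each 0.5 ml bed, probably around a milligram. That would be modest for affinity agarose, where proteins reach the whole bead interior. Sephadex, however, is made to exclude large molecules, and my tetramer carries four linkers and four dextran-binding domains. On tight grades it will coat little more than the outer surface, and even on open grades it may leave little room for BSA to follow. A saturated bed could therefore hold very little, and the risk is that most of my sample flows through. I cannot calculate the true capacity, but I cannot add resin either, and longer contact will not create sites.

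Twelve biotins per BSA could slow elution by engaging several sites at once. Still, the mutein binds reversibly and 5 mM biotin is a large excess that should block rebinding, so this worries me less. The same multivalency should help BSA survive six washes, just as four dextran-binding domains should keep the fusion in place. Any serious leakage will show on my gels. E. coli's own biotinylated protein is too scarce to compete much, and the unmodified BSA control covers nonspecific sticking.

I will use an open grade, Sephadex G-100, and set the load from a pilot before committing all twelve columns. Three saturated beds will receive 0.025, 0.1 and 0.4 mg of biotinylated BSA in 1 ml of lysate, with flow-through, washes and eluate compared by SDS-PAGE against the input. The class will use the highest load at which most of the BSA is recovered, even if that is far below 0.4 mg. The thirty-minute contact, six washes, biotin elution and triplicate assessment with the unmodified control stay as planned.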